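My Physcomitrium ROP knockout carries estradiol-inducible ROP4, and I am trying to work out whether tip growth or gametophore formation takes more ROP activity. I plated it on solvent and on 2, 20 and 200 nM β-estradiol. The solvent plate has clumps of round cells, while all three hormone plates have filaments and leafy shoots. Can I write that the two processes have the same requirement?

Your lowest dose, 2 nM, already restores both processes, so you have bracketed neither threshold closely. Rescue can unfold entirely below 1 nM, with a doubling separating states. Replate at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, recentring for your line as needed. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM. Rank the processes by the dose at which each first appears, since RT-qPCR may not separate the low doses and expression may level off below the family total.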